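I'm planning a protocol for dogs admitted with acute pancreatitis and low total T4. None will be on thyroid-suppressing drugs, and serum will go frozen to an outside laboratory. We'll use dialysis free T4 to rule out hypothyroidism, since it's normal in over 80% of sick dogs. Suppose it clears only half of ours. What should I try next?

Start with who is counted in that 80%. Your patients have already failed one test, whereas the benchmark includes those who passed it. When two measurements tend to fall together, selecting low values of one concentrates low values of the other.

Sick dogs with normal total T4 almost always have normal free T4, and your protocol leaves them out. In euthyroid dogs with low total T4, the normal proportion can be anywhere from 41% to 97%. Findings are mixed, with some laboratories seeing little shortfall, and nobody has isolated why. Clearing only half could therefore happen without a single hypothyroid patient, and treating the rest could commit dogs with sound thyroids to lifelong tablets.

Ask your laboratory for its kit, its reference interval and its results in comparably ill euthyroid dogs with low total T4. Stay with that laboratory and thaw samples only once, because the proportion can shift greatly with measurement conditions. Switching to chemiluminescence may simply give you conflicting classifications.

The most useful next test is a later one. Low total and free T4 during illness do not establish hypothyroidism, so mark those dogs as unresolved and repeat both measurements after recovery, two to four weeks after discharge.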